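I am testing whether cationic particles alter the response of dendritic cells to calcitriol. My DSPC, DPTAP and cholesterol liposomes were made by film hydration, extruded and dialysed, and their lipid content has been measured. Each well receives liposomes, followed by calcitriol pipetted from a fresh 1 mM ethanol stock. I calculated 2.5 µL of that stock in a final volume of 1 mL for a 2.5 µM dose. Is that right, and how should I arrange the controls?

The usual approach is to calculate the dose from the amount of drug added, and its weakness is that it ignores losses during preparation. That matters when calcitriol is dried into a DSPC and cholesterol film, because only about 2% remains after extrusion and dialysis. Your calcitriol goes straight into the well after the liposomes are finished. It never passes through those steps, so the ordinary dilution is right.

1. Calculate stock volume as target concentration × final volume / stock concentration. Here, 2.5 µM × 1,000 µL / 1,000 µM gives your 2.5 µL.

2. Set up wells with vehicle alone, liposomes alone, calcitriol alone and both together.

3. Keep ethanol at 0.25% throughout, and use the same lipid dose in both liposome groups.

4. Mix promptly, protect the calcitriol from light, and run all four conditions on each donor's cells.

Then compare the effect of calcitriol with and without particles within each donor. You can keep your DSPC recipe and report the dose as 2.5 µM added calcitriol.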